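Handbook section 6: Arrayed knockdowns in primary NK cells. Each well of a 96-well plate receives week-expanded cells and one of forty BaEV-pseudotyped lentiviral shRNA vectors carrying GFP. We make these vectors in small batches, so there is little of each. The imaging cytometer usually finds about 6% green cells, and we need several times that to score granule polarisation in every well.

1. Thicken the final mixture to 3 centipoise with methylcellulose, calibrated by viscometer at 37°C. Ordinary medium is too thin. Expect roughly five- to eightfold more transduction, whereas extra vector gives diminishing returns.
2. Avoid going thicker, because the benefit declines.
3. Keep BaEV, because the gain appears to need abundant envelope receptors.
4. Omit commercial enhancers, which are weaker and add nothing further.
5. Wash after 24 hours, since longer exposure does not help.
6. Include unthickened wells and compare on day nine. Viability should hold, but the evidence is limited.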